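Boil bacterial spores, read the liquid at 270 nm against buffer, and you supposedly have their dipicolinic acid. Yet I read that mutants with almost none can score high, because something unidentified absorbs at that wavelength. Unboiled controls and a more specific terbium assay expose the problem. What I take from this is that a buffer blank says nothing about what else the specimen brings to a channel.

Now for my own job.

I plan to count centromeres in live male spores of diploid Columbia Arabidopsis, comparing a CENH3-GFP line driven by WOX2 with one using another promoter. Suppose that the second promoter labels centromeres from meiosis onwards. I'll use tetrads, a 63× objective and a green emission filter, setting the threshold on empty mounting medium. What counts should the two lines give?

Empty medium is my buffer blank, so anything green that belongs to the cell will be assigned to GFP. The counterpart of the unidentified absorber is an autofluorescent dot that can appear in meiocytes, tetrads and young microspores regardless of transgenes. It goes only at the mid-uninucleate stage.

I could therefore get six dots with the early promoter and infer an extra chromosome. With WOX2, which isn't labelling yet, I could get one and infer four losses. Subtracting one won't supply those missing centromeres.

I'll move the comparison to late uninucleate microspores, where WOX2 signal has appeared and the lone nucleus is still decondensed. Since labs' findings are mixed, I'll first image a nontransgenic bud series at identical settings and check when any dot disappears. Then I'll count whole-nucleus stacks, three replicates of at least 100 spores, expecting mostly fives and some fours with WOX2.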